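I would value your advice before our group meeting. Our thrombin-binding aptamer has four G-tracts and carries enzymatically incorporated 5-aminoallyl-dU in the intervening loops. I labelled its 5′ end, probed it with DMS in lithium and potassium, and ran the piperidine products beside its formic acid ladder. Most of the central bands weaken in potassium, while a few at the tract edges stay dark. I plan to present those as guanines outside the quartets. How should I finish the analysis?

Those dark bands may belong to the modified loop residues. Aminoallyl-dU (X) is cut in both the DMS and formic acid reactions, so it can pass for an exposed guanine beside a protected tract.

Renumber the gel against your sequence, allowing a ladder band for every A, G and X and a DMS band for every G and X. Label X separately, then reassess protection using true guanines alone. Darkness cannot distinguish them, since the evidence for X cleavage is sparse and qualitative. If doubt remains, substitute thymine and see which bands disappear.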